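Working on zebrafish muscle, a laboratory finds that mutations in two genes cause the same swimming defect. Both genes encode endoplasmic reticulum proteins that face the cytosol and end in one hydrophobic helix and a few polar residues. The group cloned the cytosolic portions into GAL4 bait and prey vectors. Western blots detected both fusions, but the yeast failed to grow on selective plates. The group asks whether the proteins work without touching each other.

**1. Do the blank plates exclude binding?**

No. The clones lack their tail anchors, which can form the contact or hold partners in position. A well-expressed fragment can therefore be completely negative even when the whole protein would activate the nuclear reporters.

**2. Which experiment should come next?**

Make the main test with full-length proteins, retaining helix, tail and natural stop. Put GAL4 at the amino end and use each protein as bait and as prey. Run anchorless versions beside them, shortening neither partner, each in turn, and both. Score growth without histidine and, more strictly, without adenine. Challenge each protein with empty vector and an unrelated tail-anchored resident of the same membrane.

**3. What would growth of only the full-length pair mean?**

With clean controls and expressed deletions, it would mean that the signal needs the anchor region. It would not prove that the helices touch, because deletion also relocates a protein. The precedent is narrow and comes from plants, so check co-localization and reciprocal co-immunoprecipitation in fish cells, comparing N-terminally tagged proteins with and without anchors.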